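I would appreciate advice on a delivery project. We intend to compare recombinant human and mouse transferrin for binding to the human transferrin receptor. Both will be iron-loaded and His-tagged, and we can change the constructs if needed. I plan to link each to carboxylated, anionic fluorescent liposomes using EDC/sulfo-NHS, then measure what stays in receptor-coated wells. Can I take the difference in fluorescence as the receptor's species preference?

A liposome signal reports on the protein and its attachment together. With a viral receptor-binding domain, direct coupling to anionic liposomes can leave one functional variant silent while a near twin with the same lysines still binds. Nobody can assume the same of transferrin, but it is reason enough to design around the risk.

Add an identical C-terminal Avi-tag to both constructs. Biotinylate them with BirA, remove free biotin through three buffer exchanges, and confirm labeling by a neutravidin gel shift. Then load equal amounts onto portions of a single neutravidin-liposome batch. Try several loadings, as more protein need not give more signal, and give each species its own blocker-only wells.

Should you try direct coupling first and find one transferrin silent, go back to the uncoupled stocks. Run dilution series of both on the receptor and on blocker alone, detecting the transferrins' His-tag with a receptor that lacks one. If both bind, suspect the coupling and change the attachment. If one still fails, examine its folding and aggregation and try a fresh preparation before calling it a nonbinder.

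Base your species comparison on the two matched Avi-tagged preparations.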